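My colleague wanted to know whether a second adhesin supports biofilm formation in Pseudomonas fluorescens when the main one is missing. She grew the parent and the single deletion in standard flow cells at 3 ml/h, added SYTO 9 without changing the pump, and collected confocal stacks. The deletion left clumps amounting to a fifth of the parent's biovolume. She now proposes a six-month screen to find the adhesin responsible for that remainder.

The screen is premature, because the remainder may not be attached at all. Slow flow leaves settled aggregates behind, and SYTO 9 also stains dead cells, so a near-total defect can look partial. She should first find a faster flow that clears drifting cells from spare parent channels without stripping their biofilm. She should then flush both strains identically, compare the same fields before and after, and stain with SYTO 9 and propidium iodide. Viable clumps that hold fast would justify the search. Clumps that wash away would give it little support.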